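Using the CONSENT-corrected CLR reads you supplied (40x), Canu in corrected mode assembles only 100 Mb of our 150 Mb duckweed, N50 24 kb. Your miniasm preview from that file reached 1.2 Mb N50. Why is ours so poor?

Most likely the reads I supplied don't suit Canu's corrected mode, so rerun Canu from the raw reads before tuning anything. At this genome size, substituting CONSENT for Canu's own correction can leave tiny contigs and much of the genome missing, even when miniasm assembles the same file well.

The exact cause is less certain. By default Canu accepts PacBio overlaps with up to 4.5% difference, or roughly 2% error per read, and CONSENT can leave more than that. Canu would then reject true overlaps and trim away good sequence. Miniasm tolerates even raw reads, so its 1.2 Mb N50 suggests that length and coverage are fine but says little about accuracy.

These are the causes I'd check, in order:

1. Residual error is too high. Map a few thousand corrected reads to Illumina-polished contigs or your duckweed's chloroplast sequence with minimap2 -cx map-pb, and look at the de divergence tag. If it is around 0.02 or higher, you can also rerun from trimming in a fresh directory with correctedErrorRate a little above twice that value, for example 0.105 for 4 to 5% error. Expect a slower run that may not recover everything.

2. Correction was patchy. If typical accuracy is good but Canu's report shows heavy trimming losses, reads are probably being cut at uncorrected stretches, which CONSENT writes in lowercase. Starting from raw reads fixes this.

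3. Canu used too little of the input. The report should show about 6 Gb loaded. If it is much lower, check for a truncated copy, a wrong genomeSize, or inherited length and coverage limits.

Letting Canu correct the original reads itself covers both of the first two causes:

canu -p duckweed -d canu_raw genomeSize=150m corOutCoverage=100 -pacbio raw.fastq.gz

Use -pacbio-raw on versions before 2.0. Alongside it, run Flye with --pacbio-raw, which should finish much sooner and is your fallback. If you only have the CONSENT file, use that same Flye mode.

Look for a total near 150 Mb, nearly all in contigs over 50 kb, though Canu's N50 may still trail the preview's. Then polish with Arrow if you have the subread BAMs, or Racon otherwise, followed by any Illumina data. Compare BUSCO scores only after polishing, since leftover indels make genes look missing.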